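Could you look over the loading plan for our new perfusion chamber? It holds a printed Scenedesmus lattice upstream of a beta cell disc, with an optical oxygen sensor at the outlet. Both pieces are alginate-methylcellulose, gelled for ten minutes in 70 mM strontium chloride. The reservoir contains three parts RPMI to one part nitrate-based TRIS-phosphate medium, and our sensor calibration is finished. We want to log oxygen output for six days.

Ordinarily you would load the freshly gelled pieces and start pumping, but going directly from strontium into RPMI-based medium can kill Scenedesmus over the following days, however healthy it looks at loading.

Drain the strontium, immediately immerse both pieces in your TRIS-phosphate medium alone for five minutes, and only then begin perfusion. A brief flush gives little protection, and the algal medium blended into your reservoir is no substitute. The evidence comes from one strain, so confirm the benefit by following oxygen from soaked and unsoaked lattices through day six.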